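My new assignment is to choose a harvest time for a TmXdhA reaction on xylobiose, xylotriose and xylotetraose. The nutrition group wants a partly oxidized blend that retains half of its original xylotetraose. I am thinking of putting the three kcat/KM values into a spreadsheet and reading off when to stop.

That calculation risks leaving them short of xylotetraose. In a blend, TmXdhA consumes the two longer sugars severalfold faster than xylobiose, whereas the constants imply an advantage below twofold. Timing xylotetraose by itself wouldn't capture the competition either. I need triplicate pilots of the actual blend at our production enzyme dose, pH and temperature, with each sugar and acid measured by calibrated chromatography while conversion is still under way. I'll set the harvest where the pilot's xylotetraose curve crosses half its starting concentration.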